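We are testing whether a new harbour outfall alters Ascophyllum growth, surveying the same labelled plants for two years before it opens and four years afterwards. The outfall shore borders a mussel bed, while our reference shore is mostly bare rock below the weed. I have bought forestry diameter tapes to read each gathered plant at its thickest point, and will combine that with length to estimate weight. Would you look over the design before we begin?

The mussel bed beside only one shore is what stands out. Young mussels settling in that canopy would thicken your bundles, and a good settlement year after opening could pass for an outfall effect. Your reference shore would not cancel it. Picking them out is no remedy, because shoots bound by byssus break when parted.

Move the reading on both shores to 2–3 cm above the holdfast, enclosing every shoot, and start doing so in the first baseline year. Multiply the tape's diameter by π to get circumference c, and measure length L to the longest tip. Standardise placement and pull, since a 10% slip can shift estimated weight by roughly a fifth.

Take identical readings on about 200 unlabelled plants, then weigh them clean. Fit ln(weight) = a + b ln(L × c), checking that slopes agree before combining shores, and correct for bias when back-transforming. Expect a poorer fit than the thickest point gives.

The size of the fouling error is not established, so score mussel cover and test spare plants before and after cleaning.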